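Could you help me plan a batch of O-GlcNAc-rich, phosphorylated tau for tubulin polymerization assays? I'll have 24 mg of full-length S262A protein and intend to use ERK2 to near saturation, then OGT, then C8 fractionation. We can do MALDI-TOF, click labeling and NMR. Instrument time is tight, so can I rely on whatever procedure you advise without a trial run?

Move glycosylation and C8 enrichment ahead of ERK2. The column enriches glycosylated tau while it is unphosphorylated. Your order gives about 1.4-fold more sugar initially but, on limited evidence, no subsequent enrichment that MALDI-TOF can detect.

React 0.83 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc for three days at 31°C and pH 7.6. Heat at 75°C, spin and fractionate. Keep the richest fractions, and lyophilize, desalt, reglycosylate and refractionate the others. Finally, give the pool, at 100 µM, five hours with activated ERK2 and Mg-ATP at 37°C.

For your construct and kinase, you can rely on the early enrichment and on essentially unchanged total phosphorylation. Budget for roughly 8 mg of enriched tau averaging two sugars, which will take up 17–19 phosphates. The drop at S404 that occurs with brain extract doesn't occur with ERK2.

Whether this beats the reverse order in final yield or occupancy isn't established. Go ahead without a separate trial, confirming fractions by mass and click labeling, and final sites by NMR against unglycosylated tau.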